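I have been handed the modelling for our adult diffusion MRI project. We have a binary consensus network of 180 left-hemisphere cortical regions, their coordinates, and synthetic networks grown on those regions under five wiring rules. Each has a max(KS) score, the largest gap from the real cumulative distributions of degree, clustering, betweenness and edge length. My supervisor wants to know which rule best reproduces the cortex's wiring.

In human connectomes, swapping short edges for others of similar length hurts max(KS) more than swapping long ones, probably because short edges close many triangles. Yet moving long edges displaces hubs more. My scores therefore mostly rank local structure, and I need to measure the rest myself. For each rule I'll compute recovery, shared edges divided by empirical edges, below 30 mm, from 30 to 90 mm and above 90 mm. I'll also rank-correlate synthetic and real degrees across regions. A winner that misses long edges and hubs gets credit only for short-range wiring.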